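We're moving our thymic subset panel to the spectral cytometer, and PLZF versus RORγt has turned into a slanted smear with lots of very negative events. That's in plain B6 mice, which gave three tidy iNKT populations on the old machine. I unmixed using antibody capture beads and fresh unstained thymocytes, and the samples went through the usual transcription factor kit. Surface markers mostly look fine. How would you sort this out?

This is most likely an unmixing error from mismatched controls. Fixation and permeabilisation change autofluorescence and can shift dye spectra, so fresh thymocytes and beads may not represent your samples.

First, put unstained thymocytes through the same kit, acquire them with the same settings, and re-unmix your existing files with and without autofluorescence extraction. In the same session, make PLZF and RORγt single stains on fixed cells, using the panel's antibody lots. Double positives give plenty of RORγt signal, but PLZF-bright cells are rare, so collect enough for several hundred positives. For a non-tandem dye, CD4 in the identical fluorochrome is an easy substitute. Fix the surface controls too, especially tandems and the tetramer's fluorochrome.

Swap in the new references one at a time to see which matters. If single stains still lean, with positive and negative medians misaligned in the other channel, a reference is still wrong. If the medians align but a wide diagonal spread remains, the dyes overlap too much. Check their similarity index, treating anything above about 0.9 as awkward for this pair, and separate them, for example with PLZF in PE and RORγt in BV421 if your tetramer allows.

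Retitrate both antibodies, then judge the result within tetramer-positive TCRβ-positive cells. You should recover PLZF-low NKT1, PLZF-high NKT2 and PLZF-intermediate, RORγt-positive NKT17.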